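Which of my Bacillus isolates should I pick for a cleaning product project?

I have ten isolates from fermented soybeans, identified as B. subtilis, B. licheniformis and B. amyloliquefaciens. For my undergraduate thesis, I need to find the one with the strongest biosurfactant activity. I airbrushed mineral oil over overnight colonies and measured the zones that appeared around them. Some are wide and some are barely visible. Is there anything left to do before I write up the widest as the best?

Yes, you should also test how well an extract of each colony spreads as a drop. Your species can make different surfactant mixtures, and zone width depends partly on how readily those move over agar. A barely visible zone could surround a colony full of active material. Spraying more plates cannot reveal that, whereas a drop test needs no migration. There is little evidence on how often the winner changes, so check all ten.

1. Spot 5 µL of each culture onto two plates of 1.5% tryptic soy agar, with at least three independent cultures per isolate. Incubate both equally, for example for 18–24 hours at 37°C, shortening this if colonies start to merge.
2. Airbrush one plate, photograph it straight away, and measure from the colony margin to the zone margin.
3. Collect each colony from the oil-free plate in 500 µL of sterile water and vortex for 10 seconds.
4. Lay Parafilm flat, add 20 µL of extract, and take a photograph one minute later. Do the same with water and 1% SDS, then measure the diameters. Broader drops show more activity.

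The remaining steps are reasonable practice but have not been formally validated.

5. When colonies differ in size, bring the suspensions to equal optical density before placing drops. Run a nonproducer too, in case cells or medium cause spreading.
6. Calculate (sample − water) / (SDS − water). Use twofold dilutions to separate extracts that level off at the top.
7. Rank by each test, counting differences within replicate error as ties, and graph spreading against zone width.

Agreement gives you one ranking. A narrow zone with a broad drop suggests retained surfactant. The reverse suggests material that has entered the agar or is too dilute in the extract. Repeat such cases and present both numbers without averaging.

Choose by the drops if you want activity recoverable from colonies, and by the zones if you want reach. Label an isolate inactive only if it fails both tests. In your thesis, note that neither measures concentration and that water may recover very hydrophobic compounds incompletely.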